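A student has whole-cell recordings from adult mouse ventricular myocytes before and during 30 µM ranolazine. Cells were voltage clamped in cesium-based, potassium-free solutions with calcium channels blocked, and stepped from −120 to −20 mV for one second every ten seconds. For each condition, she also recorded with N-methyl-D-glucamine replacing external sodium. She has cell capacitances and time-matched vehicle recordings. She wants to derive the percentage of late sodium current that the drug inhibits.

Begin with what the amplifier measures. At a fixed voltage, the recorded current is the sum of sodium current, a brief capacitive transient and residual background current.

Ranolazine's other actions matter when voltage is free to change, because action potential duration depends on all the inward and outward currents together. In mouse myocytes, 30 µM ranolazine prolongs APD90 despite inhibiting late current, possibly by blocking potassium currents other than IKr. Duration is therefore a poor gauge of its sodium channel block. Here, however, voltage is imposed, potassium currents are suppressed, and the quantity sought is the sodium current itself. The standard calculation applies.

1. Remove the background. Replacing external sodium eliminates sodium entry, so for each condition take I_Na(t) = I_total(t) − I_sodium-free(t).
2. Isolate the late component. The capacitive transient and peak sodium current are over long before 350 ms. Integrating I_Na(t) from 350 to 800 ms therefore gives the late charge, Q. Current in picoamperes integrated over seconds gives picocoulombs.
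3. Allow for cell size. Capacitance C scales with membrane area, so q = Q/C, in pC/pF, can be compared across cells.
4. Form the ratio. The voltage and sodium gradient are the same before and during treatment, so the driving force cancels, and q_drug/q_baseline is the fraction of late conductance remaining. Thus, percentage inhibition = 100 × (1 − q_drug/q_baseline). Keep the same sign convention for both charges.
5. Allow for time. Apply the identical calculation to vehicle cells and compare the groups, since rundown also reduces current.
6. Summarize the inhibition with a confidence interval, accounting for cells that share a mouse. Report the absolute charges as well, because ratios become noisy when baseline current is small.

A reduction beyond that seen with vehicle can be reported directly as inhibition of late sodium current by ranolazine. Her existing recordings are sufficient to answer the question.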